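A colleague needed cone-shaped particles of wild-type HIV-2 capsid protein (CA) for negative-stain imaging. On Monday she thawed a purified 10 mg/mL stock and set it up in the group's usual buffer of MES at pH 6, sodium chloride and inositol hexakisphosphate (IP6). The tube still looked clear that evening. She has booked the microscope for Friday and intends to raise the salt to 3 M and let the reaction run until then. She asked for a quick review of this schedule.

She should replace the sodium chloride with 1 M potassium glutamate. Her buffer suits HIV-1 CA, but HIV-2 assembly depends on the anion. NaCl appears inhibitory, and even 3 M with IP6 and days of waiting is unlikely to give particles. Glutamate usually clouds the solution within minutes. Sodium glutamate also serves, whereas acetate is unreliable.

She should also move to pH 7.0, because acidic conditions give mostly small spheres with this protein. The revised procedure is as follows.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water.
2. Add 52 µL of the CA stock last, since assembly can begin at once. This gives 200 µM protein.
3. Incubate at 37 °C for an hour, or several hours if it is slow, following absorbance at 350 nm against a protein-free blank.
4. Put 3.5 µL of unpelleted reaction on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.
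5. Spin the rest at 16,000 × g for ten minutes at room temperature. Wash the pellet with complete assembly buffer, and run total, supernatant and pellet on a gel.
6. Classify at least 50 particles from several grid positions. Aggregates also scatter and pellet, so only the images establish ordered assembly. Uneven deposition makes small differences in counts untrustworthy.

She can expect cones and tubes with some spheres. If cones are scarce, she should concentrate her stock and raise CA toward 500 µM while holding the pH.

The evidence rests on one HIV-2 isolate, and results from other labs are mixed. Before Friday, she should check the effect with her own protein by running a matched NaCl tube beside the glutamate one.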